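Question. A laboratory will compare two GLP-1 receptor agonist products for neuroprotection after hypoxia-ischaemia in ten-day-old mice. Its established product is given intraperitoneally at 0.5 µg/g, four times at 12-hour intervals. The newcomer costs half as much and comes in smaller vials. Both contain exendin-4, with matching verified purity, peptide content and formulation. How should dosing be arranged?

Model answer. Lending an established product's regimen to a newcomer can bias a comparison, because a dose within one agent's useful range may lie outside another's. Semaglutide, for example, can cause prolonged hypoglycaemia and deaths in injured pups at this dose, probably concealing protection. It calls for glucose measurements and a retest at a lower dose with glucose support.

That bias requires candidates with different ranges. These products contain the same molecule, identically formulated, so a common dose cannot favour either.

Give both at 0.5 µg/g on the established four-injection schedule, beginning immediately after injury. Include a vehicle group, randomise within litters, and compare injury scores assigned blind to product.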